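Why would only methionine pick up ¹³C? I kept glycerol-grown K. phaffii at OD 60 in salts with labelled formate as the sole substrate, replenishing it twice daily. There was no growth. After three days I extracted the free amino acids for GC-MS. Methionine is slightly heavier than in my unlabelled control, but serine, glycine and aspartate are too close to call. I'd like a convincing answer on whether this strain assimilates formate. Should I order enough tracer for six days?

Repeat it with a one-day harvest. Your other amino acids may well have been labelled earlier and then lost the signal.

Free pools are continually replaced. With just one NADH available per formate, resting cells probably run out of energy for assimilation, and carbon recycled from unlabelled cell material washes the ¹³C out. Replenishing the substrate doesn't guarantee that they use it. Methionine tends to retain label when the others fade, so your pattern fits, though it doesn't prove this explanation.

Make 24 hours your main sample, with another at 2 hours for entry points and one at 72 hours to test for loss. Before each addition, measure how far formate has fallen since just after the last one, and divide by the hours elapsed and the OD. If that figure plunges, bring the main sample forward. There isn't much evidence behind the exact hour, so these checks matter.

Look for an M+0 decrease larger than both your control error and replicate variation. Serine and methionine fragments without the carboxyl carbon are the most persuasive, since carboxyl label alone could be refixed ¹³CO₂.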